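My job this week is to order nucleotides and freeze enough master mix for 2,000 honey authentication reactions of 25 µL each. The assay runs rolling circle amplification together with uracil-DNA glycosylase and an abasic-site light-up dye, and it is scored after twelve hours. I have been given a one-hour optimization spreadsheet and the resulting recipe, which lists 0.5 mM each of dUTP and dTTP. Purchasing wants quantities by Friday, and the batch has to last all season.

Simply scaling up this recipe could leave me with a season's supply of dim mix and far too much dUTP. It was chosen at one hour, when high fractions are still ahead. Their lead lasts only around 100 minutes, and by twelve hours I expect something under 2% to be brighter.

So the order waits for a full-length run. Tonight I will hold the combined pool at 1 mM and make dUTP 0, 0.5, 1, 2, 10 and 50% of it. I will log fluorescence throughout, remove the 0% background and judge only the twelve-hour values. Tomorrow I will replicate the best mix and those flanking it, adding lower fractions if 0.5% leads. The low optimum is known for only one circle and dye, so I need to see it with ours.

Then I can calculate quantities. The reactions total 50 mL and need 50 µmol of pool. For a winning fraction f, that means 50f µmol dUTP and 50(1 − f) µmol dTTP. At 1%, I would order 0.5 and 49.5 µmol, plus a pipetting allowance.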